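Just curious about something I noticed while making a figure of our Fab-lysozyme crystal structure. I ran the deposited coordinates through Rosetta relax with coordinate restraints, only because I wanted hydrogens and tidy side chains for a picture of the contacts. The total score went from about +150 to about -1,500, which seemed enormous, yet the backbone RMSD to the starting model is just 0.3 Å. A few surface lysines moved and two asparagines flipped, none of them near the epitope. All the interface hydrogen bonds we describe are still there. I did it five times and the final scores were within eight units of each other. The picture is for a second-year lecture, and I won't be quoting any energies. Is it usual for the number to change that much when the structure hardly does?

Yes, that's entirely usual, and nothing you describe suggests a problem. A Fab plus lysozyme is roughly 560 residues, so you gained about three Rosetta units per residue and finished at about -2.7 per residue, which is normal for a relaxed protein.

The score is very sensitive to small movements. Repulsion between atoms rises steeply, so a contact that is a couple of tenths of an ångström too short can carry a sizeable penalty, especially once hydrogens are added. The deposited model was refined against diffraction data with different geometric restraints, so by Rosetta's standards it contains hundreds of slight overlaps, imperfect side-chain torsions and not quite ideal hydrogen bonds. Tiny adjustments relieve these, and the gains add up over the whole complex. Backbone RMSD also ignores the side chains, where much of this happens. The drop doesn't mean that the crystal structure was poor or that the relaxed one is more accurate.

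The other changes are routine too. Surface lysines are flexible and often poorly defined in the density, and asparagine flips are common because the amide oxygen and nitrogen look nearly identical to X-rays. Five runs within eight units of each other simply show that relax is settling consistently.

Use whichever of the five you like for the picture, perhaps with "crystal structure, lightly relaxed, hydrogens added" in the caption. Showing only the polar hydrogens on the contact residues will make the hydrogen bonds much easier for students to see.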